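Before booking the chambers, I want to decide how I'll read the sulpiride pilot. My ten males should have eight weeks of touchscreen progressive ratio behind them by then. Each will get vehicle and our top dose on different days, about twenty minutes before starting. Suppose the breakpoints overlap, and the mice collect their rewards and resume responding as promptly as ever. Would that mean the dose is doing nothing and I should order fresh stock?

I couldn't conclude that, because perfectly good sulpiride can give exactly this picture. At 100 mg/kg intraperitoneally and 20 minutes, trained males show no clear change in those measures, yet their beam-break rates drop by something like 30%. My latencies feel like motor controls, but they would miss that fall too. I can't simply assume the same pattern for any regimen, so I need activity from my own sessions.

I'll enable logging for the front beam, 6 cm from the screen, and the rear one, 3 cm from the magazine, and divide counts by minutes in the session. Then I'll compute 100 × (drug − vehicle) / vehicle per mouse for both rates, breakpoint and both latencies, and put all five confidence intervals on one plot. With ten mice the task intervals may be wide, so I'll write "spared" only if they exclude a meaningful change.

If activity clearly falls, I'll keep the stock and record reduced activity with no detected change in performance at this dose and delay.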